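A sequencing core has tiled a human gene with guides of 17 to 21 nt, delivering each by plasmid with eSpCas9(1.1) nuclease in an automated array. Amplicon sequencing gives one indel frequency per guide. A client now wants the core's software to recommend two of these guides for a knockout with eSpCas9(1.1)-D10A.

Most people would multiply the two indel frequencies and take the largest product. But each frequency reflects binding, HNH cutting and RuvC cutting by one complex. Paired D10A editing reflects two binding events, two HNH cuts and their joint repair. The product therefore includes RuvC performance, which is irrelevant, and omits any help between partners. Which difference matters more is unknown, but low scorers, including long or short spacers, can pair well.

It follows that pairs need their own measurement. Array all opposite-strand, PAM-out pairs within roughly 100 bp with the nickase, and rank by (knockout fraction − background) / transfected fraction.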